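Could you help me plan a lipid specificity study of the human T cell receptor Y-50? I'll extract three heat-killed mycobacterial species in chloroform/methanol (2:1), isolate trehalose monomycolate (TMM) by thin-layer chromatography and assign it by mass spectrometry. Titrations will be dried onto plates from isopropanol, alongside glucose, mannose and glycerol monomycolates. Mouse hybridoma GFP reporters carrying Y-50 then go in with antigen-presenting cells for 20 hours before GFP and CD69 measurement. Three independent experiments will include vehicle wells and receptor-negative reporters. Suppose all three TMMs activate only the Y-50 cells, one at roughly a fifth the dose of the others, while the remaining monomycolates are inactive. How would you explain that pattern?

T cell receptors typically see mycolyl lipids bound to CD1b, with the chains buried in its groove and the polar head exposed. The head largely determines recognition, while the chains influence uptake, loading and the stability of the complex.

Your pattern therefore suggests that Y-50 recognizes the trehalose head and tolerates variation in the mycolate. Glucose monomycolate is the most telling negative, since it lacks the second glucose, assuming its chains are comparable. TMM can also stimulate antigen-presenting cells through Mincle, but your receptor-negative reporters would meet the same activated cells, and their silence argues against a bystander response.

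The fivefold potency difference most plausibly reflects the species' mycolates, which differ in length, unsaturation, cyclopropanation and oxygenation. These features could change delivery from the dried film, loading or head positioning, so greater potency need not mean higher receptor affinity. Compare the titrations in molar terms and relate them to the chain profiles in your mass spectra. Synthetic TMMs with defined chains would then identify the feature responsible.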